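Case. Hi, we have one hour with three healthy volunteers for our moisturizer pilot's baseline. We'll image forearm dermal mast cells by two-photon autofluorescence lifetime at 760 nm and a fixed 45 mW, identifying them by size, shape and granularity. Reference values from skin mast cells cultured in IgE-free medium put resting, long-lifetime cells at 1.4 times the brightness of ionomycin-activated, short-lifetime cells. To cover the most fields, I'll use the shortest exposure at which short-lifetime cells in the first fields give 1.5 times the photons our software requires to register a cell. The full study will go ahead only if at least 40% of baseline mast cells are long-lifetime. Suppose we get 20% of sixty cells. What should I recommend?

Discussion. Twelve of sixty looks like a clear miss, so let's see what else could produce it. Counting noise gives an interval of roughly 12–32%. Having only three donors widens that, but chance isn't my first explanation. Could the laser activate cells? Possibly, though short exposures work against that.

The exposure does another job, however, because it decides which cells enter the count. You set it on short-lifetime cells, assuming the others are brighter. If the reference holds, resting cells give 1.4 times 1.5, or 2.1 times the threshold, and all is well. If they are under two-thirds as bright as short-lifetime cells in skin, the typical resting cell disappears.

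Could the order really reverse? Ionomycin floods cells with calcium, which can depolarize mitochondria and drain the reduced NADH that you excite at 760 nm. It also empties granules into a bath, where any fluorescent contents disperse. The dimness of those cells may therefore belong to the treatment. In dermis, activation is usually gentler and released material stays nearby. The resting reference is also doubtful, since fed, oxygenated cells without IgE needn't match quiescent, IgE-coated cells in tissue. A longer lifetime implies more light per molecule only for the same fluorophore, and says nothing about how much is present.

So a reversal is a real risk, though I can't say it happened. Your calibration cells were also the ones visible enough to find, making the margin thinner than it looks. With 48 short-lifetime cells, you would need 32 long-lifetime cells to reach 40%. Missing twenty dim cells would do it, and nothing in the registered count would warn you.

I wouldn't recommend cancelling on this 20%. Give up some coverage during the hour and repeat a few fields per volunteer at the same power and depth with about four times the exposure, or bring them back if the session is over. If additional long-lifetime cells emerge, redo the baseline at that exposure. If the fraction stays near 20%, recommend against the full study.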